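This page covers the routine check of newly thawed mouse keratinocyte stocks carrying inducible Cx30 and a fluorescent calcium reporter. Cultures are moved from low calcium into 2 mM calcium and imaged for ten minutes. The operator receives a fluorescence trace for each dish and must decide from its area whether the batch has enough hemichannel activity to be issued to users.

1. Choose the starting calcium by testing 15-minute incubations at 20, 60 and 100 µM. Simply taking the lowest favors channel opening but can eliminate the delayed wave that dominates the area in keratinocytes.
2. Look for an early spike and a wave at 2–3 minutes. This pattern rests on limited Cx26 evidence, so confirm it in these cells.
3. Adopt the level that retains any wave and best separates untreated dishes from those given 100 µM flufenamic acid, because that gap determines sensitivity.
4. Recheck both calcium solutions before rejecting a spike-only batch, since its channels may be working.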